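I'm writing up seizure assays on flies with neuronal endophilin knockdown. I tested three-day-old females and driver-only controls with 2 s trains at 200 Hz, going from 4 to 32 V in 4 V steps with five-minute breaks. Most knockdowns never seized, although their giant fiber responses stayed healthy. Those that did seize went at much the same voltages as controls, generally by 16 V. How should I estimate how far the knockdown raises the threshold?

Hold off on that estimate until you have tested fresh flies without the bottom steps. Trains too weak to cause a seizure can apparently guard against the next ones, even with your breaks, and a knockdown may be affected more than its control. Your responders' ordinary voltages fit that possibility. Treating the rest as above 32 V could greatly inflate the threshold.

Randomize each genotype between your present series and just 24, 28 and 32 V. Keep the trains, breaks and giant fiber checks identical. Compare the proportions seizing between genotypes within each arm by Fisher's exact test, and then look at each genotype across arms.

If the knockdown resists in both, lower baseline susceptibility is supported. If it seizes readily from 24 V, suspect stimulation history, and add a high-start group that waits 25 minutes to match the time taken by the five skipped steps. Fit a censored model only if the arms agree.

This effect has little evidence behind it so far, and twenty flies per group will reveal only a large one.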